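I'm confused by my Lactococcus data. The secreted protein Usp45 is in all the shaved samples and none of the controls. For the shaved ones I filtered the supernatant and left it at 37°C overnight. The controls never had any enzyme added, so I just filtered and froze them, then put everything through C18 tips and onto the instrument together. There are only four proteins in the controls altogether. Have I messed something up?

Your controls most likely look empty because they were never digested. Usp45 is the major secreted protein of Lactococcus and is almost certainly in both sets. In the shaved samples, trypsin passed through the filter and cut it into peptides overnight. In the controls it stayed intact, and intact proteins are poorly recovered from C18 tips and aren't identified in a normal peptide search. So you missed a step, but the shaved samples are probably fine.

If you have any control filtrate left from before the C18 step, thaw it, add the same amount of trypsin as the shaved samples received, and leave it at 37°C overnight. Match any reduction and alkylation, then acidify, desalt and run it alongside a shaved sample. Usp45 and a longer protein list should appear. Adding trypsin to the C18 eluates is unlikely to help, because much of the protein will already be lost.

If nothing is left, repeat both arms with at least three cultures. Split each washed suspension, incubate one half with trypsin and the other without for the same time, then spin and filter. Add fresh trypsin to both filtrates, about 0.5 to 1 µg each, and digest overnight. Resuspend in equal volumes and inject equal volumes, controls first, since equalising peptide amounts would inflate the background. Keep half of each filtrate frozen as insurance.

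Don't call anything surface exposed from the present comparison, because the controls can't yet show what was secreted or leaked. With digested controls, look for enrichment in the shaved samples rather than simple presence or absence. Usp45 may still be enriched, as some associates with the cell wall.

Expect some cytoplasmic proteins too, since Lactococcus autolyses readily. If ribosomal proteins dominate, use mid-exponential cells, include sucrose in the buffer for osmotic support, and keep the shave to about 15 to 30 minutes.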